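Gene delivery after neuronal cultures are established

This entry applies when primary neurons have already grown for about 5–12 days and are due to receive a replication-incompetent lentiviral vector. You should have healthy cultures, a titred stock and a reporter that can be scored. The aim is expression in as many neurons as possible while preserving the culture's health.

1. Make up bovine testicular hyaluronidase in complete medium that day. Hyaluronan around maturing neurons apparently hinders entry, so unaided vector misses some of them.
2. Add it with the vector to reach 10–30 U/mL. This raises transduction without apparent extra mortality, whereas much higher concentrations are lethal.
3. Keep both on for 48 hours or more, allowing time for digestion and uptake.
4. Compare labelling, death and your readout with no-enzyme controls, because the evidence base is small and hyaluronan affects neuronal function.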